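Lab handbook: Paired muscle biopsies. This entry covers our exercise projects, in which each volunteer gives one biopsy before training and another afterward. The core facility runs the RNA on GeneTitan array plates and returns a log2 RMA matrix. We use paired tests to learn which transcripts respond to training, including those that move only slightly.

1. Plot mean after-minus-before differences against average intensity. RMA can leave curvature that survives pairing and generates most hits. Continue if the cloud bends or tilts.
2. Remove controls. Discard probe sets whose within-array ranks vary most across all arrays, in four equal rounds, leaving 5,000. Re-rank each round, because responders displace unchanged genes.
3. Per array x, fit lowess (span 0.25) to x − r against (x + r)/2, where r is each probe set's interquartile mean. Fit only survivors, protecting one-sided regulation.
4. Subtract the interpolated curve throughout, and confirm flatness before testing.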